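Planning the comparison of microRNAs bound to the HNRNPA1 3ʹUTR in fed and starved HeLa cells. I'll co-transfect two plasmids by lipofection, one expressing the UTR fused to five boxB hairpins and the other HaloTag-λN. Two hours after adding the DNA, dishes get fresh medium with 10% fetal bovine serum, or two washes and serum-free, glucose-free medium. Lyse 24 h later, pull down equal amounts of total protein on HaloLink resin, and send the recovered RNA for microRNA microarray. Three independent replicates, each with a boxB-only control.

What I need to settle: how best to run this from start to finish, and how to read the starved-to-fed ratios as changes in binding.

If I imagine a false result with clean boxB-only controls, I see nearly every microRNA falling in starved cells because less bait was captured. Those controls report background, and equal total protein doesn't ensure equal bait.

How likely is that? Two hours after lipofection, little plasmid has reached the nucleus, so almost all expression must happen during starvation. Serum withdrawal slows the divisions that aid nuclear entry, while glucose withdrawal suppresses translation. I'd expect much less tagged RNA and HaloTag-λN, plausibly severalfold, enough to swamp real changes. Normalisation can't rescue a near-empty pulldown. I also worry that 24 hours without either will kill many HeLa cells.

So I'd change the timing. I'd transfect, allow about 24 hours in complete medium, splitting each pool into matched dishes, and only then starve, piloting 4, 8 and 24 hours for viability, bait RNA and fusion protein. I'd wash both arms alike, save input, capture under RNase-free conditions, and add a spike-in before extraction. I'd measure recovered UTR by RT-qPCR with DNase treatment and no-RT controls, proceeding to arrays only if recovery is comparable. For microRNAs clearly above their boxB-only background, I'd calculate starved-to-fed ratios per recovered UTR, avoiding global array normalisation, and compare with input ratios to separate altered association from altered abundance. Ratios from the original schedule would mostly reflect bait supply.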